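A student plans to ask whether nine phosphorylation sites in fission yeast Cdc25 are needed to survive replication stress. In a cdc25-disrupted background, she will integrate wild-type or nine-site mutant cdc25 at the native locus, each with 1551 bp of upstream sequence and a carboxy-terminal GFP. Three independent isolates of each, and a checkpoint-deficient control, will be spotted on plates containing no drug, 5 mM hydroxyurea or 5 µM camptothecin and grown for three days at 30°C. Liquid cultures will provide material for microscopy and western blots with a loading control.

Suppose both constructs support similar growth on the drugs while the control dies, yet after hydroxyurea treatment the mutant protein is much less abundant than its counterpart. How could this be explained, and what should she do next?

The death of the control shows that the drugs impose stress that requires a checkpoint, so the mutant's growth means that the nine sites are dispensable for survival at these doses.

Could the GFP tag be responsible by altering Cdc25 regulation? If it seriously weakened the checkpoint, the tagged wild type would be drug sensitive, and it is not. To conceal a defect, it would have to reduce Cdc25 activity substantially, which would be evident as elongated untreated cells in her microscopy. Both proteins also share the tag, promoter and locus, so a difference in abundance across independent isolates can be attributed to the mutations.

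During replication arrest, Cds1 normally phosphorylates Cdc25, inhibiting it and promoting binding of the 14-3-3 protein Rad24. This helps keep Cdc2 phosphorylated on tyrosine 15, delaying mitosis. If phosphorylation also protects Cdc25 from degradation, the mutant could escape inhibition yet be removed, leaving too little to trigger mitosis. Meanwhile, the checkpoint increases Mik1, a kinase that inhibits Cdc2 independently. Either mechanism could preserve the arrest, although abundance alone cannot distinguish faster degradation from reduced synthesis.

She should compare both proteins in a cycloheximide chase, with and without hydroxyurea, and measure cdc25 mRNA. Faster protein loss with similar mRNA levels would support degradation. Scoring elongation, septation and cut cells will show whether the mutant really arrests. She should also cross both alleles into a mik1 deletion, where greater sensitivity of the mutant would reveal reliance on that backup.

The likeliest explanation is that the sites help stabilize Cdc25 during replication stress, while loss of the protein and inhibition of Cdc2 by Mik1 allow survival without them. Her next steps are to measure Cdc25 turnover and test dependence on Mik1.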